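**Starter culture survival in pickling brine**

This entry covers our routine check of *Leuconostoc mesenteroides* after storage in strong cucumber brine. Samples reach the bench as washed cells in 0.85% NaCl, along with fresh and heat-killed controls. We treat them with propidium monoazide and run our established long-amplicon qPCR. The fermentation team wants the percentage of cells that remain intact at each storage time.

1. Note the staining liquid. Molar salt weakens this dye, and *Halobacterium*, with its S-layer, needs EDTA spheroplasting in 2 M NaCl plus 15% sucrose. These cells are already in dilute saline, so stain them normally.
2. Incubate portions with and without dye in darkness, then illuminate both, because light fixes the dye to exposed DNA.
3. Extract, amplify and subtract the undyed Ct from the dyed Ct to obtain ΔCt.
4. Report 100 × 2^−(ΔCt − fresh-control ΔCt) percent, which corrects for live-cell staining. Quote the killed control as background.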